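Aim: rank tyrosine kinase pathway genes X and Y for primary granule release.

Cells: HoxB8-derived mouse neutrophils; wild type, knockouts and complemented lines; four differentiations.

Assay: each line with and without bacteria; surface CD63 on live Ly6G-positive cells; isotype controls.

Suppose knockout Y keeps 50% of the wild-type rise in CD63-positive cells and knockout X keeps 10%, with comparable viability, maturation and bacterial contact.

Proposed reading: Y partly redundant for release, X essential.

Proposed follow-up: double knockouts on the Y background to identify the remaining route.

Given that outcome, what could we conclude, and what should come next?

Comparable viability, maturation and bacterial contact make it unlikely that either knockout responds poorly because it is dying, immature or missing the stimulus. Isotype controls address nonspecific staining, and four differentiations show whether the gap is reproducible. Provided complementation restores the response, clonal and off-target effects are also unlikely. Losing X would therefore impair CD63 mobilization more than losing Y.

The harder step is from CD63-positive cells to the amount released. That percentage counts cells crossing a gate. Half the wild-type rise could mean that half as many cells respond normally, or that all respond a little less and many slip below the threshold. Even the 10% figure could conceal substantial release if wild-type cells only just clear the gate. Bacteria add another uncertainty, because primary granules also fuse with phagosomes. A knockout that alters engulfment or phagosome closure could change how much CD63 reaches the surface, and how much cargo escapes, despite equal contact.

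These risks matter because both proposed labels depend on the size of the defects. X could look essential while considerable secretion persists, and Y could look partly redundant while secretion is nearly normal or largely lost. Even a true halving need not imply a second route, since Y might simply amplify a single pathway running through X. Double knockouts would be a slow way to discover that the residual response had been misread.

The outcome would support saying that X is strongly required, and Y contributes, to bacteria-induced surface CD63 exposure. Before making new lines, measure myeloperoxidase in supernatants from the existing panel, with and without bacteria, as a fraction of each line's total content. If induced release is nearly abolished without X and reduced but substantial without Y, proceed with double knockouts, targeting plausible substitutes such as Y's paralogues, since deleting X alone leaves little room to detect a further loss. If cargo release disagrees with CD63, rank the genes by cargo release and drop the search for a route inferred from the 50% figure.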